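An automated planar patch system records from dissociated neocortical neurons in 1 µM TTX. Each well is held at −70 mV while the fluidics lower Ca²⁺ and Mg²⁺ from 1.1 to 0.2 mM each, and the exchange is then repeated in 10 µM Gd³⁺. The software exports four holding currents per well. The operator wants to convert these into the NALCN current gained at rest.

Start with what survives subtraction:

D(V) = [I(low) − I(normal)] − [I(low, Gd) − I(normal, Gd)].

Anything recruited by low divalents and blocked by Gd³⁺ remains. In neocortical neurons, that can include a voltage-dependent outward current, U. With ohmic NALCN reversing at 0 mV,

D(V) = gV + U(V).

At −70 mV these terms oppose each other, so the exported currents may reveal as little as a third of NALCN, however many wells are averaged. Near −100 mV, U appears minimal, giving g ≈ D(−100)/(−100) and therefore

ΔI_NALCN(−70) ≈ 0.7 × D(−100).

Reprogram all four conditions with 50 ms steps from −100 to −50 mV in 10 mV increments. Disable leak subtraction and average each step's final 5 ms. Evidence for U comes from one preparation, so look for it as reversal well below 0 mV. Require D(V)/V to level off at the negative end; otherwise, step further and consider the estimate unresolved.

Report the scaled and direct values together. The scaled one is no upper bound, because NALCN in cell lines can lose conductance with hyperpolarization, which would make it too small. Other Gd³⁺-sensitive currents could inflate it.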